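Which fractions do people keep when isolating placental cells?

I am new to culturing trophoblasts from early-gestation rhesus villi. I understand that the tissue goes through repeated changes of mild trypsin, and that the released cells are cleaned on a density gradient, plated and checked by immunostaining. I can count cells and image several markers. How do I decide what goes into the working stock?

Plan on eight rounds and expect to keep the last five, covering roughly minutes 50–200 of digestion. Quitting after three to avoid stroma can sacrifice most of the good trophoblasts, and stromal carryover can stay low after the gradient and plating. The likelier impurity is early-released cells carrying both cytokeratin 7 and vimentin, so stain for both and seek at least 90% with cytokeratin 7 alone. This guidance rests on one laboratory's experience. Test each round with your own trypsin, then pool by purity, yield, attachment and survival after freezing.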